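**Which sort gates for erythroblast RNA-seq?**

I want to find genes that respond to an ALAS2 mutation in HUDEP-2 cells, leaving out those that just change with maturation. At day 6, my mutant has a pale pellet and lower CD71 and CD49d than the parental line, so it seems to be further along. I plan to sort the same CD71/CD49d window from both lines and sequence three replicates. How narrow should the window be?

**Best answer**

No width will guarantee matched stages. In heme-deficient, iron-loaded erythroblasts, both markers can drop even though the cells are less mature. Your gate could pair young mutant cells with older parental cells, filling your list with maturation genes.

Control for stage through harvest time instead.

1. Make May-Grünwald-Giemsa cytospins of the day 6 mutant and of parental cells from days 4 to 6. Score them blind by nuclear condensation and cell size, and let that decide which line is ahead.
2. Check iron with Prussian blue and a labile iron probe. Restage mutants differentiated with 1 mM 5-aminolevulinic acid. More heme, more mature forms and fewer ring sideroblasts support a heme-dependent lag.
3. If the mutant lags, choose a parental harvest that looks no more mature than it does, perhaps day 4.5.
4. Sequence that harvest alongside both day 6 samples, without marker sorting.

Transcripts that stay low against the earlier control are unlikely to reflect delay alone. Evidence for this marker reversal is narrow, so check your own slides before paying for libraries.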